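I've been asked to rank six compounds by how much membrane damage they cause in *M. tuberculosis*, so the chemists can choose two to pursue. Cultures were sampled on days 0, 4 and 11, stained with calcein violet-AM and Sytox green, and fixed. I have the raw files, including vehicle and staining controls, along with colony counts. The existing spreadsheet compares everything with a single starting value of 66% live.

Every rank depends on that starting value, and I doubt it. An exponential culture should be near 90–95% calcein-only, with no more than about 5% Sytox-only. I can't excuse the gap as dye exclusion or fixation, since neither costs much. The benchmark is from one laboratory's H37Rv, so I'll request known live/killed mixtures to check our setup.

First I'll rebuild the gates. Unstained cells give me the calcein threshold, while the dual-stained day-zero vehicle shows how far the live polygon must reach in Sytox to hold its whole cluster. Otherwise I would score ordinary background as injury. Stained heat-killed cells locate the dead gate. If the start remains low, I'll ask how old the inoculum was.

Next I'll compare each compound with vehicle from the same day. By day 11, untreated cells can slip to roughly 60% calcein-only as double-positives accumulate, and no compound deserves credit for that.

I'll report both later days with colony counts alongside, because intracellular targets can delay Sytox entry and calcein does not establish regrowth.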